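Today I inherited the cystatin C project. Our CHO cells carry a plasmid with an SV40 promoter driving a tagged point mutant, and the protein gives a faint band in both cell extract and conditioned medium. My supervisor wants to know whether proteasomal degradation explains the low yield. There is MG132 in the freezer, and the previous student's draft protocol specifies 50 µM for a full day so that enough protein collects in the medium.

Most people would follow that protocol and look for a stronger band, trusting the promoter to hold synthesis steady. I cannot assume that. Long, high-dose MG132 can lower even a constitutively driven transcript, leaving severalfold less protein in cells and medium. I might then wrongly rule out the proteasome.

I will concentrate the medium to improve detection and try 1–10 µM for 2–8 hours against matched DMSO. I want the mildest treatment that builds up polyubiquitin while sparing viability and transgene mRNA.

Above all, every blot sample needs matching RNA. I will use DNase and controls without reverse transcriptase, confirm stable reference genes at equal input, and calculate 2^(−ΔΔCt). I will blot the insoluble pellet too, in case the protein has moved there.

More protein with steady mRNA would support degradation, which I would confirm with epoxomicin. If both fall, I need a short chase. The reversal has little evidence behind it, with toxicity not excluded, so my own measurements must settle the direction here.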